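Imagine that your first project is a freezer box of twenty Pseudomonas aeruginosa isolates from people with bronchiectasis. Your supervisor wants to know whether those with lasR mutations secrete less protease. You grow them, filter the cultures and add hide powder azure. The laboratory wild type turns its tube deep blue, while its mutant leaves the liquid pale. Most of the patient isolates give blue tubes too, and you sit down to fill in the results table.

Before you write "intact", ask what your controls proved. They showed that hide detects the loss in one genetic background. In another, a lasR mutant can give a perfectly blue tube while having lost two-thirds or more of its activity against casein and elastin. We don't know why, and too few strains have been examined to say how often.

So you measure those two activities. Clearing on milk agar reports casein digestion by several LasR-regulated enzymes, including AprA, LasB and protease IV. Dye release from Elastin-Congo Red mainly reports LasB. Put the same density-matched filtrate through both, and calibrate with dilutions of wild-type filtrate. Include clinical parent and mutant pairs so that you can see whether the assays work beyond the laboratory strain.

Then cover the genotype column and draw each cutoff between your proficient and deficient controls. If both activities remain, write "intact". If they disagree, repeat them. If both are low, write "reduced", and don't let that blue tube talk you out of it.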